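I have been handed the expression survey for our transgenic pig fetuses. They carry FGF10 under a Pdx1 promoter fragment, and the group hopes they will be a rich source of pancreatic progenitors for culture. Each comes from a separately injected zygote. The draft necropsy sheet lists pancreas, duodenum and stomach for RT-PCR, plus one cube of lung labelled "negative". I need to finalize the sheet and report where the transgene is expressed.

That cube assumes the promoter will follow its published map whatever it drives. But FGF10 keeps progenitors undifferentiated, so cells with a little early promoter activity may preserve themselves and expand. In mice, I would expect this construct to deform the lung in about half of founders. I cannot assume that rate in pigs, but lung belongs among my test tissues.

First, I will list the foregut derivatives that respond to FGF10, using FGFR2b expression and mouse knockout phenotypes. Lung leads the list, and thyroid deserves a place too.

Second, I will stain wild-type organs at bud stages for PDX1, with exposures long enough to show faint nuclei. A blank late lung would say nothing about its early history.

Third, I will schedule collection before birth, since affected piglets might die at delivery. I will keep the candidate organs from every founder and look for oversized lobes and widely spaced terminal branches.

Fourth, and most important for the sheet, every lobe gets its own row, RNA tube and cassette. The abnormality can occupy a single lobe, which one cube would easily miss.

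Fifth, I will pair transgene-specific RT-PCR with in situ hybridization at several levels. Secreted protein travels, and its source may be only a few cell clusters.

Sixth, my negatives will be nontransgenic littermates. A healthy-looking transgenic lobe is a useful comparison, but it may have seen FGF10 earlier.

Finally, I will count independently affected founders, since repeated lung involvement implicates the construct over the insertion site. At frequency p, my chance of at least one case among n founders is 1 − (1 − p)^n. I will also co-stain for FGF10 and PDX1. Lingering PDX1 would support progenitor maintenance, although that remains an inference, and repressor elements missing from the fragment could contribute. Any organ I skip will be reported as untested.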